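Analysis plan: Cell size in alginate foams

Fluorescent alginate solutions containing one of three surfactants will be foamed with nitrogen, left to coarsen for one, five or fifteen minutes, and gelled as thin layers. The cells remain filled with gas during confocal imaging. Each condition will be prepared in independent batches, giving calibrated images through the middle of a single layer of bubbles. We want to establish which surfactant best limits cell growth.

The standard measurement is a distance transform of the dark phase, which underestimates diameters when a coarsening liquid blend leaves matrix droplets suspended within its pores. Our cells contain gas, so any such drop would fall and rejoin the wall. No mask correction is therefore planned.

We will segment the cells, compute calibrated distances to the alginate, and report twice each cell's maximum as its largest inscribed in-plane diameter. Batch means will be plotted against ageing time, and a consistently flatter curve will be read as slower growth.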